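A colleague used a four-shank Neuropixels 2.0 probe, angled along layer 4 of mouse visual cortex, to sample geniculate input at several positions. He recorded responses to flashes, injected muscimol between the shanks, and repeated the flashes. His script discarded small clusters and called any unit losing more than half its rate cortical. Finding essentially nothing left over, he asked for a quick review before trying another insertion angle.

The angle may be fine. His script would reject real thalamic axons on any probe, because they are small and can lose about four fifths of their firing under cortical muscimol.

He should first restore the small, multipeaked and multiunit-labeled clusters. Then, separately for each shank, he should find stretches where cortical cells almost stopped and divide each stable unit's post-drug rate by its baseline. A unit keeping a fifth beside neighbors keeping a few percent deserves attention, although no validated threshold exists.

Next he should average raw snippets across channels, correcting this probe's sampling offsets and clipping the display near 5 µV. Axons show a brief spike followed by a second peak lasting over 1 ms. The usual spread, over ten Neuropixels 1.0 channels, translates to roughly 100 µm or more along his shank.

Units showing both signs are putative axons, while those showing only one stay unclassified. Because other groups report mixed results, he should test the labels next session by following muscimol with geniculate tetrodotoxin (100 nL, 100 µM). True inputs should stop firing.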